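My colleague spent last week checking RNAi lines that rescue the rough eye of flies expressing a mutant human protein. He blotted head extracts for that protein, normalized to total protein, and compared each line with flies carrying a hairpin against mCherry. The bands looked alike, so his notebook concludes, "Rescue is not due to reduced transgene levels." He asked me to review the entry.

The blot shows only that these lines resemble the mCherry hairpin. Should that hairpin reduce transgene expression through an unintended fly target, every lane could be equally depleted. Repeat the blot from independent crosses, adding flies with no hairpin and flies with an unrelated control hairpin. Match the driver, background, temperature and number of UAS constructs. If the three references agree, the conclusion holds. If mCherry alone is low, reassess both protein and eyes against the clean hairpin. Meanwhile, the entry should say that the control has not been validated.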